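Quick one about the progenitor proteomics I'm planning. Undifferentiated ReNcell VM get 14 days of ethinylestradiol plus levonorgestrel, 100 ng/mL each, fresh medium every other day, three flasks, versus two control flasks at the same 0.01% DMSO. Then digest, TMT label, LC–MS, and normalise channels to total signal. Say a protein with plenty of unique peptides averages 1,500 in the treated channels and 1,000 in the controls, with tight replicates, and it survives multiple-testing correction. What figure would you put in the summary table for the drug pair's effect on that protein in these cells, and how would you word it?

The solvent is the first candidate for distortion. At 0.01%, DMSO is about 1.4 mM, against roughly 0.3 µM for each steroid. Despite that molar excess, it is tenfold below the commonly used 0.1% and about a hundredfold below levels that typically disturb growth or differentiation. Replacing medium does not make it accumulate. Both arms also receive it for the same 14 days, so only a strong interaction between solvent and drug would mislead, which is unlikely at this dose.

Co-isolated peptides can pull TMT ratios towards one. If roughly 10–20% of the control signal were unchanged background, an observed 1.5 would correspond to about 1.56–1.63. That leaves the interpretation intact and does not justify an unmeasured correction. Normalising to total signal makes the result a share of total protein, and one changing protein will barely move that denominator.

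The table should therefore show 1.5-fold, or a log2 fold change of 0.58, with its confidence interval and adjusted p-value. Suitable wording is: "Relative abundance was 50% higher in undifferentiated ReNcell VM cells after 14 days of ethinylestradiol plus levonorgestrel (100 ng/mL each) than in matched 0.01% DMSO controls (TMT, normalised to total signal; three treated and two control flasks)."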